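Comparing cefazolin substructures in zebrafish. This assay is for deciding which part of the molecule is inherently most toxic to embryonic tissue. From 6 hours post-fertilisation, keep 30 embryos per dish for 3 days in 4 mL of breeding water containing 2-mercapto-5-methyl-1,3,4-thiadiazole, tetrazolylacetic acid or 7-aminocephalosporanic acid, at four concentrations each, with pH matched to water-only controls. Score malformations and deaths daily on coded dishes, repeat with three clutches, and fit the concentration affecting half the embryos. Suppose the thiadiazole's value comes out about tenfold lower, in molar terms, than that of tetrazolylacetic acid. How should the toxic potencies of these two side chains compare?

Their inherent potencies cannot be ranked from this result. The thiadiazole is about ten times more potent as an addition to the water, but inside the embryo it could be more toxic, equally toxic or less toxic than tetrazolylacetic acid.

A bath concentration reflects both how much compound reaches the tissue and how harmful it is once there. Tetrazolylacetic acid is a very polar, fairly strong acid, with a pKa of roughly 2 to 3. In near-neutral water it is almost entirely anionic and should cross membranes poorly. The thiadiazole also ionises, but it is a weaker acid and more lipophilic, so considerably more of it is in a form that can enter. The resulting difference in uptake could readily be tenfold or greater, and it favours the compound that appeared more toxic. Three days of exposure does not guarantee equal internal levels, and matching pH removes acidity as a cause of damage without equalising entry.

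To compare tissue toxicity, measure each compound by LC-MS in rinsed, dechorionated embryos at several times and bath concentrations, and relate malformations and deaths to the internal concentration. Injecting matched molar doses, with vehicle-injected controls, provides a useful cross-check, although retention may differ. If the tenfold gap persists at measured internal concentrations, the thiadiazole is the more potent side chain. Until then, report the values as waterborne effect concentrations only.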